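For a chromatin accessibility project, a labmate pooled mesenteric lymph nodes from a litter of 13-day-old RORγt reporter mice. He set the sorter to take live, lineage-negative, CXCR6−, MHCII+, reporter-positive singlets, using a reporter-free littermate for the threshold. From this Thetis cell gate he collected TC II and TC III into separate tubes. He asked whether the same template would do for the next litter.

The template is suitable. Requiring an RORγt reporter becomes a problem when the target is total TC I, whose faint expression leaves nearly half outside the gate in nodes like these. That job calls for collecting lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells irrespective of the reporter. He is collecting TC II and TC III, which express more RORγt and are properly selected by it. He should keep the reporter gate, set its threshold with a negative littermate again, and sort the next litter with his normal purity check.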